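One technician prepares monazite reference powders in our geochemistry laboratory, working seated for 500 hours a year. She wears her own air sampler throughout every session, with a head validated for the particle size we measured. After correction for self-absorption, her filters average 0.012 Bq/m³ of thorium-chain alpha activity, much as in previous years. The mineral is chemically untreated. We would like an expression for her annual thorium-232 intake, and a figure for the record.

A filter collects activity in proportion to concentration and air drawn, and a person does likewise. Intake therefore equals concentration × hours × breathing rate, divided by six for the chain's six alpha decays at equilibrium.

This can run low, warranting urine or lung checks, when heavily exposed people are assigned group averages from samplers that miss coarse dust. Here, a validated sampler follows her through every session, so the usual calculation stands. For light work:

0.012 × 500 × 1.2 ÷ 6 = 1.2 Bq per year.

Record that figure. Bioassay would add nothing at so low an intake.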